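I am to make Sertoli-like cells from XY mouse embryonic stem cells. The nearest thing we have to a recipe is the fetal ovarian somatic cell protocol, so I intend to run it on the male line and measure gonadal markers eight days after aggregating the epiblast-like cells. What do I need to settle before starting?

I cannot count on the Y chromosome. XY cells become female-like under this protocol, and more FGF9 makes no notable difference. What shifts them toward male is the WNT inhibitor IWR1. Timing matters, because early WNT activation is needed to induce Nr5a1. So I will keep 14 μM CHIR99021 for the first two days, then add 20 μM IWR1 on day 4, with a vehicle control alongside. On day 8 I will check Nr5a1-positive cells. If Amh rises and Foxl2 falls against vehicle, and Nr5a1-high, Sox9-high cells increase, I will adopt it.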